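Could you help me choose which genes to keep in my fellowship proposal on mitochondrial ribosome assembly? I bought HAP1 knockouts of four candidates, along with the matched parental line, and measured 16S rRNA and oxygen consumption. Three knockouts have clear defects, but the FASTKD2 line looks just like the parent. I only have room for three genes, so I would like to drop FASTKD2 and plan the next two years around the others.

Dropping FASTKD2 now could mean rejecting a gene you never tested. Some wild-type HAP1 stocks lack it, leaving a knockout nothing to remove. Laboratories differ on this, so check yours.

First, run RT-PCR and immunoblots for all six FASTK family members in your parental cells, with 143B as the FASTKD2 positive control. If FASTKD2 is absent, retest it in an expressing line, since knocking out a relative here would leave two members missing. If it is present, blot the family in your knockout before ranking, because relatives can fall, or rise and mask a defect.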